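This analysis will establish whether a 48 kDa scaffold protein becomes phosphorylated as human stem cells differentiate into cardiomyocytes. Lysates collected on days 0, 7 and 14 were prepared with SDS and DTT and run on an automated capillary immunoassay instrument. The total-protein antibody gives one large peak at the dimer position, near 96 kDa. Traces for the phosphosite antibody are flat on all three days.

These traces arise when antibodies bind proteins immobilized after size separation, so only exposed epitopes register. A dimer that withstands SDS may hide its phosphosite while still giving a total-protein peak. We will therefore score released monomers. Aliquots will undergo prolonged incubation in reducing 2× SDS loading buffer, provisionally 5–60 minutes at 95°C, before adjustment to instrument-compatible conditions. We will select the mildest treatment that replaces nearly all dimer with monomer. Because evidence for masking is limited to a few blots, routinely prepared aliquots will run alongside. Negatives will count only if an equally heated phosphorylated control is detected.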